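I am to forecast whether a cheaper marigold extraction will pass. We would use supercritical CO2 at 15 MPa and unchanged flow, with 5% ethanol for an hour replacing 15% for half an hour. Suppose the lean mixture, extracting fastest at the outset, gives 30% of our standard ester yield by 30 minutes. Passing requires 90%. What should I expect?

The usual calculation holds the extractable amount constant and predicts roughly half our standard yield. That constant is imposed, and when an imposed value is wrong, the fitted rate absorbs the error and spoils the forecast. A weaker fluid can level off lower, possibly because the plant holds some solute back. Reports are mixed, and some weak extractions keep climbing, so quoting an exact yield would mean checking timed fractions and fitting a separate plateau.

Could either shape change my answer, though? If the curve has flattened, I get about 1.1 times 30%, or 33%. If it keeps rising, the second half hour can at most equal the first, giving 60%. Both are far below 90%. I will report that the one-hour method should fail, and I need no extra runs to say so.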